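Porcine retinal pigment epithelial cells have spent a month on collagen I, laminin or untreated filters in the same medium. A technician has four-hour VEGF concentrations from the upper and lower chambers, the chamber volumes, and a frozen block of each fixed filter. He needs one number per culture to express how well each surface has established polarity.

Score polarity from BEST1 staining in cross-sections, leaving VEGF a supporting role.

Each chamber's VEGF equals secretion minus losses. The ratio is therefore (basal secretion − basal losses) ÷ (apical secretion − apical losses). Coatings may increase basal losses, while short collections may miss apical clearance. Both mechanisms are unproven, but either would lower the ratio without altering polarity, and the first would favor untreated filters.

Membrane-bound BEST1 need not reach the medium. Its summed fluorescence, F, grows with signal area, A, so compare densities:

Index = (F/A)basolateral ÷ (F/A)apical.

Correct polarity exceeds one. Rank surfaces by their donor-averaged index.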